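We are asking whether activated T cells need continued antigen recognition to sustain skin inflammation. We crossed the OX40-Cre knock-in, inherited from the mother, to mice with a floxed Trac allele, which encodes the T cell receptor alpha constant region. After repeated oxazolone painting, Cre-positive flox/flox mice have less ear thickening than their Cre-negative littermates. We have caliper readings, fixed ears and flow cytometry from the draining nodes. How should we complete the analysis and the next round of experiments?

Data like these arise when T cells switch on OX40, express Cre and excise the floxed segment. Their existing receptor then decays over several days, and they stop responding to antigen. Ear thickness reflects the combined response of those cells and any that escaped deletion.

The same driver also recombines in epidermis and hair follicles. When the target gene functions in keratinocytes, that confounds a skin readout and calls for marrow chimeras or T cell transfer. Your target, however, is Trac. Keratinocytes do not rearrange their receptor genes or make a T cell receptor, so excision there removes nothing they use. You can proceed with intact mice and littermate controls.

1. Confirm receptor loss by staining surface TCR beta and CD3 on cells from ears and nodes. Gate with CD45, CD90, CD4 and CD8, because a CD3 gate would discard the cells of interest.
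2. Score conventional and Foxp3-positive cells separately. The driver acts in regulatory T cells too, and their loss of receptor can alter inflammation.
3. Examine untreated mice for baseline differences in T cell numbers, activation and skin condition.
4. Repeat the challenge in cohoused mice matched for age and sex, with vehicle controls. Include Cre-positive mice with wild-type Trac, since the knock-in replaces one Tnfrsf4 copy.
5. Measure ears blind to genotype, subtract each baseline, and compare the time courses with the mouse as the experimental unit. Score the fixed sections blind as well.
6. Keep passing a single Cre copy through mothers to avoid the frequent recombination in the male germline.

If receptor loss is confirmed and the reduced swelling repeats, you can attribute it to loss of the receptor from T cells that have expressed OX40. Deletion may begin during sensitization, so compare early and late challenges before claiming an effect specifically on maintenance.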